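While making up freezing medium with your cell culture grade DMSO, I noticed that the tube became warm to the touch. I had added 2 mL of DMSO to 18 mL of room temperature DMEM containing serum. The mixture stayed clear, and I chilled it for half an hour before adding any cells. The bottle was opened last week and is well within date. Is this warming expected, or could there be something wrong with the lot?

Yes, the warming is expected, and nothing you describe suggests a problem with the lot. DMSO releases heat when it mixes with water because the two form strong hydrogen bonds. Adding 2 mL to 18 mL of medium raises the temperature by several degrees, enough to feel through the tube.

Chilling it before adding cells was the right thing to do, since DMSO is more toxic to them when warm. Next time, you can shorten the wait by starting with cold medium and adding the DMSO slowly while swirling. Keep the DMSO bottle itself tightly capped at room temperature, as it absorbs moisture and freezes at about 18 °C.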